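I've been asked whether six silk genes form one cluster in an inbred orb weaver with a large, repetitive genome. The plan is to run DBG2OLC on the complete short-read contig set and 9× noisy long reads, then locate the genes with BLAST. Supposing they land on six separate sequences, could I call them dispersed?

I'd be reading biology into a failure to join, when the joining relies on markers nobody has vetted. Wherever markers are ambiguous, false connections compete with true ones, and real neighbours can end up apart.

Here the markers are contigs, and unusually deep ones are probably collapsed repeats linking unrelated long reads. An intact cluster could therefore come out in pieces, and I'd wrongly report dispersal.

Before assembling, I'll plot depth against length and discard contigs below about 300 bp or outside the single-copy band, starting at half to 1.5 times its centre. Losing most contigs, and perhaps 40% of their bases, can still yield a longer, more continuous assembly. Repetitive silk sequence can return through the long reads. That isn't guaranteed, so I'll also run the unfiltered set with the same settings, and treat genes near sequence ends as unresolved in either version.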